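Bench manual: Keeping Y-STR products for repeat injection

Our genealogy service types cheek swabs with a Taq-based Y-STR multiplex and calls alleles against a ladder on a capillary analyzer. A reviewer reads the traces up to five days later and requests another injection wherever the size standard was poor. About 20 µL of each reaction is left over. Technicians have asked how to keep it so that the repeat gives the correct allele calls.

The peak we call, N, arises when Taq copies the target and appends one untemplated A. The enzyme survives cycling and can append another base, even at 4°C, gradually turning N into N+1. Simply refrigerating leftovers can therefore create false microvariants.

1. Inject an aliquot at once. Fully converted product gives one tidy peak, so you need an original for comparison.
2. Immediately mix the remaining 20 µL with 60 µL of formamide, or freeze it at −20°C. Stopping the enzyme now is the essential step, since formamide added on rerun day reverses nothing. Protection lasts about a week, and longer holds need checking.
3. Do not add Taq or lengthen the final extension once N−1, the untailed peak, has gone. Either change favors N+1.
4. For each new kit, hold treated and untreated portions for five days and compare H(N+1)/[H(N) + H(N+1)], where H is peak height. Growth only without treatment suggests continuing addition. Few kits have been characterized, and some are unaffected.
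5. Overlay repeats on originals. If they have shifted, use the original when readable, and otherwise amplify again.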